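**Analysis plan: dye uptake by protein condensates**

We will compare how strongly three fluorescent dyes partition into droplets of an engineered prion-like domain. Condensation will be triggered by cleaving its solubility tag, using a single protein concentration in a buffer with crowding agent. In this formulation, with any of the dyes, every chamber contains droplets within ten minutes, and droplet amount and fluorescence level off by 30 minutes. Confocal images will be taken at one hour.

The one-hour images will be analyzed as scheduled. Timing becomes a problem in cleavage assays when a sample that is still clear is taken to be below its threshold. Purified FUS prion-like domain, for example, can show nothing for about 10 hours and then form droplets. Here, every chamber has condensed and its signal has leveled off well before imaging. There is no delay to wait out, and no conclusion rests on a clear sample.

For each image, we will subtract the background measured in dye-free buffer and outline the droplets. We will measure mean fluorescence in droplet interiors and in the surrounding solution, then divide the first by the second to obtain the partition ratio. Ratios will be averaged within each chamber, and independently prepared chambers will serve as replicates.

We will report the mean ratio and its confidence interval for each dye, and rank the three dyes by their values at one hour.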